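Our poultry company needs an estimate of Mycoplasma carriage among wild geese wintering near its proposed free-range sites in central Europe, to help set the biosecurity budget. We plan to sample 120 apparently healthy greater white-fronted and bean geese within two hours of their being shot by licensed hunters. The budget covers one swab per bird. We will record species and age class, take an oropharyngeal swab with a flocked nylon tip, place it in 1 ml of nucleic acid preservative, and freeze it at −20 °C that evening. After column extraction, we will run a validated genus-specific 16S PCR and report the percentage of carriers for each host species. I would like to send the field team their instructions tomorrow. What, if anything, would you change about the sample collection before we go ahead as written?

Would a low percentage mean that few geese carry Mycoplasma? Only if the organisms survive as detectable DNA and live where the swab goes, so I need to consider both.

Could the handling lose them? I doubt it. Two hours after death is a short delay, flocked nylon releases material well, and preservative followed by freezing protects DNA. PCR does not need living organisms, and column extraction should remove most inhibitors from any blood in the throat.

Is the oropharynx enough? It is a sensible site for the respiratory mycoplasmas of chickens and turkeys. However, several goose mycoplasmas, including M. anserisalpingitidis, M. anseris and M. cloacale, colonise the cloaca and genital tract. I cannot say how often these wild geese carry them there alone, but any such bird would be recorded as negative. Droppings are also a plausible route of exposure for free-range flocks.

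Should I simply switch to the cloaca? That would risk missing birds with only respiratory carriage. The budget limits swabs rather than sites, though, and because the birds are dead, one swab can sample both. I would lose the ability to tell which site was positive, but your aim is overall carriage. Faecal inhibition becomes the main cost, and it can be checked.

Would a high percentage mislead instead? A validated genus assay should give true positives, but many could be commensals, so I would read the result as carriage of the genus rather than of poultry pathogens.

What would I send tomorrow? I would instruct the team to swab the oropharynx and then the cloacal lining with the same swab, avoiding lumps of faeces, and keep the remaining collection steps unchanged. I would include an internal amplification control in the PCR. I am fairly confident this will miss fewer carriers, although the gain could be modest.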